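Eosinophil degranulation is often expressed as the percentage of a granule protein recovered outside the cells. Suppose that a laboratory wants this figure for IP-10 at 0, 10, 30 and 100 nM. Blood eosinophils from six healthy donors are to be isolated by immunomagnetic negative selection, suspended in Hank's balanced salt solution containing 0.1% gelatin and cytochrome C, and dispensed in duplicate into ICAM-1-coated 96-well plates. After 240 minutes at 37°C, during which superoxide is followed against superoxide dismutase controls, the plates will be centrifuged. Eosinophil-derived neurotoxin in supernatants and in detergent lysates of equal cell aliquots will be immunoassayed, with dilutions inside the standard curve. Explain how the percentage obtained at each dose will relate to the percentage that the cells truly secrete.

I first wonder whether four hours in buffer could kill enough eosinophils for leakage to pass as secretion. To mimic a ten-point response, IP-10 would have to rupture roughly an extra tenth of the cells. Fresh eosinophils generally tolerate this period in balanced salts with gelatin, and IP-10 at these concentrations is not expected to be toxic. I would expect a small background, largely shared by the zero-dose wells.

Next I consider whether released neurotoxin could stick to the plate or cells and be missed. That is a serious problem for very cationic granule proteins such as major basic protein, but eosinophil-derived neurotoxin is less basic and stays soluble much more readily. Gelatin and cytochrome C also compete for surfaces, so losses should be minor. The denominator seems sound too, because lysing an equal aliquot captures the total without having to recover adherent cells.

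I therefore expect 100 times supernatant neurotoxin divided by total lysate neurotoxin, corrected for volume and dilution, to approximate the true secreted percentage at all four doses. The 0 nM value represents baseline release on ICAM-1 plus slight leakage, and subtracting it within each donor gives the release attributable to 10, 30 and 100 nM IP-10.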